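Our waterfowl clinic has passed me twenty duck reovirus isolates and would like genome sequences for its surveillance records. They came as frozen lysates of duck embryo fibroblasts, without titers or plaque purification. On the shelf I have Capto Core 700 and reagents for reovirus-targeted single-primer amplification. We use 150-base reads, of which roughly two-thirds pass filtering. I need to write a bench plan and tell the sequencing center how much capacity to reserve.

Most RNA in these tubes is duck ribosomal RNA, and neither reagent on my shelf is likely to deal with it. The resin only captures things smaller than roughly 700 kDa, and the primers still copy host material. In chicken cultures, that combination tends to leave field isolates around 1–5% viral, whereas adding rRNA depletion usually takes them past half. I will make depletion part of every preparation.

1. I will clarify each lysate, give it two rounds of resin, and extract RNA from the unbound fraction.
2. I will hybridize DNA probes spanning the host's 18S, 28S and mitochondrial RNAs. They must match duck, so I will check the sequences before borrowing a chicken set.
3. I will digest the bound RNA with RNase H, destroy the probes with DNase I, and recover the remainder on beads. Benzonase is unlikely to add much.
4. Only then will I reverse transcribe, amplify and build libraries, after confirming that the primers suit duck reovirus.
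5. I will sequence a few clinic isolates and map them to duck and virus. The evidence is slim even for chicken cells, and I have none for duck. A culture-adapted strain cannot stand in, since it may perform well even when cleanup is poor.
6. I will size the pool for 200× mean depth, which should put about 30× on each segment. Reads per isolate equal 200 × 23,500 / (150 × 0.67 × viral fraction). A provisional 10% means 470,000 each, or 9.4 million altogether, plus a margin for uneven pooling. At 2%, I would need five times as many. The pilot will settle the figure.
7. I will discard host reads, assemble de novo, and look for ten segments adding up to about 23.5 kb. I will examine each separately, because a high average can conceal missing ones. Divergent, well-covered versions of the same segment would suggest mixed strains, needing plaque purification or deeper sequencing.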